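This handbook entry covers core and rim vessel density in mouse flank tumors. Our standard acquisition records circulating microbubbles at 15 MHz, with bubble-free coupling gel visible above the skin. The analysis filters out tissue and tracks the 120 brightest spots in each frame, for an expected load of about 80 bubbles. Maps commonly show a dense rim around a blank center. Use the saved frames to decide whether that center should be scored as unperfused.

1. Reprocess with only the 120-spot limit removed. Bright clutter probably competes for places, so even a generous limit can erase faint vessels.
2. Compare the center with the gel. The effect is not established for every tissue, but coherent vessels above background show that processing hid them.
3. Take no measurements from this map, because lifting the limit admits false detections.
4. Register, filter clutter and subtract the standard deviation of representative vessel-free background before localizing again, uncapped. Score only when that background is nearly empty, since noise inflates density.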